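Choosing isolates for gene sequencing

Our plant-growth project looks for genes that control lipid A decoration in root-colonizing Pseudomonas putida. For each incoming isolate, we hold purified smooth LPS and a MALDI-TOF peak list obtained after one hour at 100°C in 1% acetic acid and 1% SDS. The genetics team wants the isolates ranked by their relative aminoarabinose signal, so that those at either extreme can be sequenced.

These peak lists arise from whatever lipid A the acid detaches, while intact LPS goes almost unrecorded. An isolate that resists hydrolysis can therefore be ranked on an unrepresentative fraction, sending the geneticists after a false difference. Resistance is too poorly documented to predict, so qualify every isolate first.

1. Compare equal amounts of hydrolyzed and original LPS on a silver-stained gel, with the original also diluted tenfold. This check matters most, because a remaining ladder below the dilution's intensity indicates at least about 90% cleavage.
2. Where more remains, use 2% acid and SDS, followed if necessary by 4%, and examine hourly aliquots through four hours. Even within a species, the requirement can be several times the usual one.
3. Remeasure those isolates using the lightest treatment that eliminates the ladder, because excess acid strips aminoarabinose (131 Da).
4. Confirm them with independent LPS hydrolyzed in 1 M acetic acid at 100°C for 1.5 to 4 hours, since rank should not depend on the procedure.
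5. Expose an easily cleaved isolate to both ordinary and stronger conditions, because two acid methods could share the same damage.
6. Send the ranking with each isolate's conditions, so that the team can recognize treatment effects.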